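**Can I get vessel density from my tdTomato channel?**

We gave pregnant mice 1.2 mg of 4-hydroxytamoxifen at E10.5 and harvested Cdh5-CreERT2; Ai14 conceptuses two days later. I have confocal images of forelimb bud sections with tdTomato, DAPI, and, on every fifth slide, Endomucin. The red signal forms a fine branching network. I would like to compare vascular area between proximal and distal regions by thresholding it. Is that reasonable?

Yes, ordinary thresholding suits these images.

The tissue where this cross and schedule mislead people is the placental labyrinth. There, the pulse marks sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast I, while sparing MCT4-positive layer II. Red signal consequently borders maternal blood as well as marking fetal endothelium and about 70% of blood progenitors, which inflates vessel measurements. Your sections are from forelimb buds, which contain neither trophoblast nor maternal blood spaces. You can read the red network as vasculature and have no need for MCT1 or MCT4 staining.

I would proceed in the usual way:

1. On the costained slides, divide the number of endothelial cells positive for both Endomucin and tdTomato by all Endomucin-positive endothelial cells. Confirm that labeling is high and similar in both regions, as you would with any inducible driver.
2. Draw proximal and distal regions on the DAPI image, using the same landmarks and comparable section planes for every embryo.
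3. Use images with matching acquisition settings and optical thickness. Deeper projections make a network look denser.
4. Subtract background and apply one thresholding rule throughout. A Cre-negative littermate helps you judge autofluorescence.
5. Exclude free round cells in lumens and isolated cells outside the network, since the driver also labels some blood progeny of endothelium.
6. Decide whether you are measuring vessel walls alone or walls plus lumens, and keep that definition throughout. Overlay a few masks on the originals to check the fit.
7. Divide mask area by tissue area in each region. Average several sections per embryo, then compare proximal and distal values as pairs within embryos, preferably from several litters.

Report the result as labeled vascular area fraction, and give the labeling efficiency alongside it.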